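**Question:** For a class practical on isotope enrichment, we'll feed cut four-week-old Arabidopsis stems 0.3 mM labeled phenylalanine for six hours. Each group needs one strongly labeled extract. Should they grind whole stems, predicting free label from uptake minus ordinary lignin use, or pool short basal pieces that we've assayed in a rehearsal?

**Best answer:** The first option assumes that everything unaccounted for is one substance. When other processes contribute, that substance gets overstated. In DNA-binding gels, for instance, calling all newly free DNA "released" exaggerates release if some was merely rescued from precipitation. Your prediction would include label already metabolized, promising students far more enrichment than they would find.

Although native phenylalanine is even along the stem, free label is 20–30 times lower once you pass the bottom 2 cm. That lignifying region probably traps it, and feeding seems to push its use above ordinary rates. Whole stems therefore dilute your signal. Give each group about ten rinsed basal 2 cm pieces, and expect roughly 70 nmol/g, confirming that in your rehearsal.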